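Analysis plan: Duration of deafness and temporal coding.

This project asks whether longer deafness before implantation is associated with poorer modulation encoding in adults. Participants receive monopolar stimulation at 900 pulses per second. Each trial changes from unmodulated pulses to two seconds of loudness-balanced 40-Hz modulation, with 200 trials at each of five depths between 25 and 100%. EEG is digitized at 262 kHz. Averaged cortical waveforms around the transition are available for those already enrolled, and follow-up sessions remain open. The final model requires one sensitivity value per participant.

The primary outcome will be the shallowest depth that evokes a verified neural 40-Hz steady-state response. We will not fit growth curves to the transition waveform. It is usually absent below full depth even when encoding persists, so inflated or missing thresholds would distort any association with deafness duration.

1. We will confirm that each pulse artifact ends before the next pulse. In the unfiltered contralateral mastoid channel, referenced to Cz, samples from 100 µs before to 900 µs after each onset will be replaced by linear interpolation.

2. Because residual artifact can reach significance, every participant will complete five-minute, full-depth recordings at each of 34, 37, 40 and 43 Hz. Latency in seconds equals the regression slope of unwrapped phase lag in degrees on frequency, divided by 360. Values of 30–50 ms support neural origin, and values near zero indicate artifact. Phase must also be stable across depths and not fixed at 0° or 180°. Contaminated participants will be reported as unmeasurable and receive no score.

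3. Whole-cycle, two-second modulated segments will be extracted at each depth. After rejecting the largest 5% by peak-to-peak amplitude, we will calculate each segment's complex 40-Hz Fourier coefficient.

4. The mean vector m and covariance S of the N real and imaginary pairs give T² = N·mᵀS⁻¹m. Detection requires p < 0.05 for F = (N−2)T²/[2(N−1)], with 2 and N−2 degrees of freedom. Random halves will be checked for agreement.

5. Each outcome will be reported with its noise, SD/√N, and any failures at greater depths. Amplitudes will not be extrapolated, as they vary little with depth.

The model will treat outcomes as upper bounds, and nondetection will not be read as absent encoding. Support for this approach is limited to adults, one manufacturer, one apical electrode and depths of at least 25%. Perceptual conclusions would require behavioral validation.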